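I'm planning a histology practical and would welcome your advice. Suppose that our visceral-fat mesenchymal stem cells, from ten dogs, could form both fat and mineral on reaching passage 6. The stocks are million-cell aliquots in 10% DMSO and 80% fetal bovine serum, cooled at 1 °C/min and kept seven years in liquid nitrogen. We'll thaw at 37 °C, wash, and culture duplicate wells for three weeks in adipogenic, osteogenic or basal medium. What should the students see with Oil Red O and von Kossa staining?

Seven years in the freezer stands out, since cells that differentiated before banking have to survive both storage and thawing. At liquid nitrogen temperatures, however, degradative chemistry effectively stops. Most injury happens during freezing and warming, and your DMSO, serum, controlled cooling and rapid thaw are standard protection against it. Some cells will die, but even losing a third leaves several hundred thousand per vial. Erasing either response would require losing nearly all the competent cells, which is very unlikely, so expect both to persist.

In adipogenic wells, students should see rounder cells containing clusters of red lipid droplets with Oil Red O. Canine cells often make many small droplets, and not every cell will respond. In osteogenic wells, von Kossa should reveal brown to black deposits and nodules, where silver marks the phosphate in mineralised matrix. Basal wells should contain spindle-shaped cells with little or no staining by either method. Intensity will vary among the ten dogs, so have students compare each induced well with the same animal's basal control.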